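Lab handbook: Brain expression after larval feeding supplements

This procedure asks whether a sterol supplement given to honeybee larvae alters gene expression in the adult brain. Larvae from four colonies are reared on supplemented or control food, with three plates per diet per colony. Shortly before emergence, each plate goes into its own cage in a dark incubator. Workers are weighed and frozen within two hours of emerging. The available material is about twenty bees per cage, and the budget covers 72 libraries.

Adult workers kept in cages diverge into nurse-like and forager-like states by day 8, even in the dark. Because state can involve around ten times as many brain genes as a microbiota treatment, such bees need classifying by cuticular hydrocarbons, backed by gland size and weights, before brains are chosen. These workers are frozen within two hours of emergence, before that divergence develops. Ordinary random sampling and a direct diet comparison are therefore appropriate.

1. Draw three bees from each of the 24 cages using random numbers. This fills the 72 libraries evenly and avoids favoring large or conveniently placed individuals.
2. Record colony, cage, diet, weight and collection time, then code the tubes. Coding prevents knowledge of the diet from influencing dissection or exclusions.
3. Dissect the brains while keeping them cold, and remove adhering glands and eye pigment consistently. Warming degrades RNA, and stray tissue creates differences unrelated to diet.
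4. Extract RNA in batches containing both diets and several colonies, and arrange library preparation and sequencing likewise. A batch containing only one diet would confuse handling with treatment.
5. Check RNA quality against criteria fixed beforehand. Replace failures with another random bee from the same cage to keep the design balanced.
6. Fit expression ~ diet + batch, with cage nested in colony as random effects. Cagemates shared a rearing plate, so they are not independent replicates. No behavioral state term is needed.
7. Compare weights using all collected bees and the same random effects. The unsequenced bees add precision at no further cost.
8. Control the false discovery rate at 5% across genes, and report effect sizes with their uncertainty. Describe the findings as effects at emergence, since this design cannot show whether they persist in older workers.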